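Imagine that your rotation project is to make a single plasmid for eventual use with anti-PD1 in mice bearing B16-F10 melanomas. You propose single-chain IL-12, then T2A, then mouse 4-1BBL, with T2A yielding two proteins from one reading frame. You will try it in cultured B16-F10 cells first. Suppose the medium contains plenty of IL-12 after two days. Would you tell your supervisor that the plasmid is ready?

You shouldn't, because in those cultures this layout secretes IL-12 nicely and gives next to no 4-1BBL surface staining. You have measured the half that works.

Turn it around. Write 4-1BBL first, keep its anchor, add no signal peptide and drop its stop codon. Then write T2A, and finish with IL-12, including its signal peptide and a stop. Run it against separate plasmids and a negative control, using the same total DNA. At 48 hours, do both flow cytometry on intact cells and an IL-12 ELISA.

There's a question at the back: "How much can we trust the flip, and what if ours still doesn't stain?"

In B16-F10 cultures, trust it to bring the proportion of ligand-positive cells close to that of separate plasmids. Expect only about a sixth as much interferon-gamma from spleen-cell co-cultures, however. Survival in tumor-bearing mice given anti-PD1 is nevertheless similar, which falls short of proven equivalence. If both products are low, check your transfection. If only the ligand stays missing, use separate plasmids. If both are there, carry on with the flipped construct.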